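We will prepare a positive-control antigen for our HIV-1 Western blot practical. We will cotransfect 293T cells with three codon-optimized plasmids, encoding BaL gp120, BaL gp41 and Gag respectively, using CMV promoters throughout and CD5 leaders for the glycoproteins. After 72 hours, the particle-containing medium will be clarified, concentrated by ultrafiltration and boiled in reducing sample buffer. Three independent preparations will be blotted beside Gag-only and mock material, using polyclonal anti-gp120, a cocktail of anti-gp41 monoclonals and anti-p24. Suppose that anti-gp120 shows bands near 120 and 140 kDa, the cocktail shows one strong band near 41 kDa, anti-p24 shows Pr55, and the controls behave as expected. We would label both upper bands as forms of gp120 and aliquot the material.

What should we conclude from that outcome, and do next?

A band near 140 kDa on an Env blot would ordinarily raise the possibility of uncleaved precursor. That requires gp120 and gp41 to be translated as one chain, however, and here they are encoded on separate plasmids. These cells have no template for gp160 or gp140, so there is no cleavage problem to investigate.

A gp120–gp41 complex is also unlikely, since boiling in reducing sample buffer should separate it. The cocktail detects gp41 strongly at 41 kDa but shows nothing at 140 kDa, and several epitopes are unlikely to be hidden together after denaturation. The same observation argues against a gp41 oligomer. A cross-reacting serum or cell protein should appear in the mock or Gag-only material, so clean controls largely dispose of that explanation.

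Recovery of the antigens makes sense too. Separately expressed gp120 need not attach to particles, because the CD5 leader directs its secretion and ultrafiltration retains soluble protein of that size. Membrane-anchored gp41 can leave in Gag particles or vesicles, and Gag remains Pr55 because no viral protease was supplied.

The likeliest explanation for the doublet is differing glycosylation. Roughly half of gp120's mass is carbohydrate, and variation in its processing can plausibly shift migration this far. I am more confident that both bands are gp120 than of the precise difference between them. Deglycosylation could explore that difference, but the answer would not change their usefulness as a positive control with these antibodies.

With that outcome in all three preparations, go ahead and aliquot the material. Label both upper bands as gp120, probably differently glycosylated forms, and the others as gp41 and Pr55 Gag. No further experiment is needed before the practical.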